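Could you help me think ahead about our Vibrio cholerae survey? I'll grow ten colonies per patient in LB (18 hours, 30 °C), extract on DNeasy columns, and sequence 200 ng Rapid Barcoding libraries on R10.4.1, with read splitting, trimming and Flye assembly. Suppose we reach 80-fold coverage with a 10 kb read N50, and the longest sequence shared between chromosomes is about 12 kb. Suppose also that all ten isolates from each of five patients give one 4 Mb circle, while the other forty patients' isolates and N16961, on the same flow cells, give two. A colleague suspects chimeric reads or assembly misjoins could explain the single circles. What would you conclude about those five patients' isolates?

Those isolates very probably carry a real fusion of chromosomes 1 and 2, whose usual sizes of about 3 and 1 Mb add up to your circle.

Chimeric reads are rare and join at scattered positions, particularly in ligation-free libraries, so they would not repeatedly support one junction. A 12 kb repeat could confuse an assembler, but your depth and read lengths should provide very roughly ten reads spanning each copy into unique flanking sequence. Misjoins should also vary between assemblies, whereas you have fifty out of fifty fused, sorted perfectly by patient, with everything else on those flow cells resolving normally. Report the fusions, showing the reads spanning both junctions.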